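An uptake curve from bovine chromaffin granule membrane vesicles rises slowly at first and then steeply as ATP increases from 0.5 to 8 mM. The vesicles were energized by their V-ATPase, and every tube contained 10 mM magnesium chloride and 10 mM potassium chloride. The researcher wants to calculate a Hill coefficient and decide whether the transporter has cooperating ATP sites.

Begin with what each tube measures. At ATP concentration A and chloride concentration C, the signal is S = B + U(A) × g(A, C). Here B is pump-independent background, U is uptake at optimal chloride, and g lies between zero and one.

Subtracting B and taking logarithmic slopes at fixed chloride gives:

d ln(S − B)/d ln A = d ln U/d ln A + d ln g/d ln A.

A direct Hill fit attributes both terms to ATP cooperativity. Yet these tubes contain 30 mM chloride, and the optimum moves from around 5 mM at 1 mM ATP toward 10 to 20 mM at 4 to 8 mM. As the optimum approaches the buffer concentration, g grows and steepens the curve. Removing that term requires keeping g near one, which leads to these steps.

1. Hold each ATP concentration steady with creatine phosphate and creatine kinase. Avoid the pyruvate kinase system, because roughly 20 µM phosphoenolpyruvate cuts uptake in half.
2. Supply magnesium as acetate and balance salts with acetate or gluconate. Exclude sulfate and phosphate, which inhibit at a few millimolar.
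3. At each A, measure uptake with 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM total chloride.
4. Measure B in matched concanamycin tubes and subtract it, since it can exceed a third of the signal.
5. Find each maximum and fit optimal C = a + b × A, without extrapolating. The peak heights estimate U(A).
6. Check membrane potential with oxonol V. Expect about two thirds of the signal to remain where high chloride has eliminated uptake, so lost potential cannot account for g.
7. Fit U = Vmax × Aⁿ/(Kⁿ + Aⁿ), provided the data approach a plateau.

If the sigmoid shape disappears, the original curve does not establish cooperating sites. If it persists, n is still only descriptive, because ATP also fuels the pump and binds magnesium. A role for free magnesium in the shift has not been excluded, so repeat with it held constant.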